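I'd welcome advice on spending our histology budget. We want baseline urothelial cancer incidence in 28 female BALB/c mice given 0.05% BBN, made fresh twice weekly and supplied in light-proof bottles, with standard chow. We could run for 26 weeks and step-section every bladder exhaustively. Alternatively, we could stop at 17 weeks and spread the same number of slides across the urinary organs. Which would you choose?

Many people would first ask about the solution deteriorating over a long study, but frequent replacement and dark bottles take care of that.

The bigger gamble is concentrating all your effort on one location at one late date. That pays only if the disease behaves in your animals as it does in those that made the model familiar. When it doesn't, cutting more sections cannot recover a lesion from an organ you never kept, and waiting removes the worst affected animals from the count. A long, bladder-only study makes sense for slow-responding C57BL/6 females. In yours, it would give a falsely low cancer incidence and a list of deaths blamed on toxicity.

On this regimen, BALB/c females develop urothelial carcinoma mainly in the renal pelvis or ureter. Expect it in around 85–90% of evaluable mice at 17–20 weeks, compared with 15–20% for the bladder. Invasive upper tract disease is also the most probable reason for their weight loss and frequent earlier deaths. Why they differ is unknown, and the figures have a narrow base, so confirm them in a few mice from your supplier.

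Take the second option. Follow weight, water intake, hunching and hematuria from the first month, with humane endpoints, and allow for losses before week 17. Specify one chow throughout, since diet can alter where tumors form. From every mouse, even one found dead, keep the bladder, both kidneys and both ureters in full. Cut the pelves and ureters on both sides whatever their appearance, because tumors are often one-sided, and report upper tract and bladder incidence separately.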